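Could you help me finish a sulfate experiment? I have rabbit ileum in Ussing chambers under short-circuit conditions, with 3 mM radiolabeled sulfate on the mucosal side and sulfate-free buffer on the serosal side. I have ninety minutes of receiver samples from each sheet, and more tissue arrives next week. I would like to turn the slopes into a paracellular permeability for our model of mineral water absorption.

Your slopes arise from two streams added together: sulfate diffusing between cells and sulfate carried through them, beginning with sodium-coupled uptake. Even if the carrier is saturated at 3 mM, its fixed contribution may exceed diffusion. Your present data therefore give only apparent total permeability.

Next week, pair adjacent sheets. Run one as before to obtain Jab. Give its partner 3 mM labeled sulfate serosally and sulfate-free buffer mucosally to obtain Jba. Hold both at zero voltage, where purely passive fluxes should agree, and calculate a confidence interval for their ratio across rabbits.

If absorption wins, take Jab − Jba as active flux and put P ≈ Jba/(3 mM) in your model. Treat that as an upper estimate, since damaged edges or transcellular secretion also contribute to Jba.

For a mostly passive condition, estimate Vmax from the plateau of the directional difference, exceed roughly 9·Vmax/P, and test both directions again. I am borrowing from limited work on mouse phosphate transport, so establish the concentrations in your own tissue.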